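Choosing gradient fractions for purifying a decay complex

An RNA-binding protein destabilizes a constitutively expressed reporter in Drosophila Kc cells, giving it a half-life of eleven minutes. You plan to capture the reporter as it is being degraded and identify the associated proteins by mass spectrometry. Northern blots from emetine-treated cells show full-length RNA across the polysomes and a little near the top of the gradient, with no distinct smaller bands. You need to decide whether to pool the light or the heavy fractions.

Locate the intermediates before choosing a pool. It is tempting to take the light fractions because the polysomal RNA looks intact. However, continuing transcription keeps full-length RNA dominant even where decay is under way, so you could discard the very complexes you want. A transcription block lasting about one half-life raises the share of fragments while leaving the decay enzymes functional.

1. Add actinomycin D to 5 µg/mL and incubate for eleven minutes. Estimate the surviving full-length fraction as 2^(−t/half-life). This interval leaves about half, whereas 44 minutes leaves about a sixteenth.
2. Add emetine to 100 µg/mL in the same medium to prevent ribosome runoff. Harvest after ten minutes.
3. Prepare parallel cultures with a five-minute interval and with emetine only. The enrichment is supported only qualitatively and for very few transcripts, so it needs checking for yours.
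4. Lyse in hypotonic buffer with 0.2% Triton X-100, clear the lysates, and resolve them on 15–40% sucrose gradients. Confirm that the absorbance profiles match with and without actinomycin D.
5. Blot with separate 5′ and 3′ coding-region probes. Select the condition with the best ratio of fragments to intact RNA and sufficient signal.
6. Test for active translation by using harringtonine at 2 µg/mL for five minutes instead of emetine. The reporter should shift toward lighter fractions.

If shortened species detected only by the 3′ probe lie in the polysomes, pool those fractions, prepare the large batch on the same schedule, and direct the capture at the retained 3′ region. Do not infer decay rates or normal fragment levels from the yield.

If no fragments appear, the location remains unresolved. A 3′ UTR several kilobases long can make them hard to separate from intact RNA. Do not simply extend the block for a stable control mRNA, since that use is untested and a long shutoff could disturb translation.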